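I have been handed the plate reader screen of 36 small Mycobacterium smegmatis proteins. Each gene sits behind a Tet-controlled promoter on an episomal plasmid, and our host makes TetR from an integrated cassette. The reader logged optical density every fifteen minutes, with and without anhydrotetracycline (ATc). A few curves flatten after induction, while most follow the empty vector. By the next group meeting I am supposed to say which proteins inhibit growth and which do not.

The natural first move is to rerun the unaffected strains with more ATc, or perhaps less TetR, and clear whatever still grows. That would not settle it. ATc does not necessarily release all repression, even with those changes, so a protein may never reach the amount needed to slow growth. No precision in the reader can fix that. I need to put all 36 plasmids into cells with no TetR and treat the colony yield as a measurement.

I will electroporate equal DNA amounts into one batch of those cells, alongside empty vector, a known inhibitor and no DNA. The same preparations will go into our TetR host, where normal yields without ATc will show that the DNA is sound. After plating dilutions on selective agar, I will divide each construct's colonies per microgram by the empty vector's in that host, then repeat independently.

I expect inhibitors to fall roughly a thousandfold or more, whereas harmless constructs can fall about tenfold. I will start with a cutoff of 0.01, adjust it to my scatter and redo close calls, since the evidence behind those sizes is narrow.

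The late parts of our curves are also suspect, because cells with lost or rearranged plasmids can take over within a day. I will use only the first hours, and rank potency by spotting tenfold dilutions of the TetR strains on several ATc doses from 0 to 50 ng/mL.

A reproducible effect in either assay makes a gene inhibitory, and I will flag those found only without TetR. A negative must transform and grow normally without TetR and tolerate induction. For those, I will sequence the promoter and insert from repressor-free colonies, and blot important ones as tagged proteins beside a known inhibitor, since transcript is insufficient. My slide will say "non-inhibitory at the expression achieved," and will note that missing colonies could mean either death or arrest.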